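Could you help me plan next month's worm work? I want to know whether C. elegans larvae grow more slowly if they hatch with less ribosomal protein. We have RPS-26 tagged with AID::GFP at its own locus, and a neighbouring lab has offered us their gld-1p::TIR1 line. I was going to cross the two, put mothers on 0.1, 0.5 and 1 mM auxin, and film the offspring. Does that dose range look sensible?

Settle the driver before the doses. With gld-1p, hatchling levels can stay unchanged even at 1 mM, so cross in sun-1p::TIR1, which acts in the germline and early embryo. Give doubly homozygous mothers 250 µM auxin (IAA) for 24 hours from L4 at 25°C. Expect only 10-15% less protein, enough to slow early growth. Measure growth about 2.5-6 hours after hatching, because levels recover during L1. This advice rests on one protein, so first compare hatchling GFP per body area with untreated controls of the same strain.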